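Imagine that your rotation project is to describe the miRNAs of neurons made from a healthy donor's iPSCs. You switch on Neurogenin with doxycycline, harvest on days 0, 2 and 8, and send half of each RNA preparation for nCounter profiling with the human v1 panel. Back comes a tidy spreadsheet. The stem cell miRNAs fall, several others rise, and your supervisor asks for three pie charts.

Now, which miRNAs would you confirm by qPCR? Most people choose the biggest movers. But that only tests what the panel saw. Ask also what a neuron ought to contain, and you will think of miR-124. This kit can miss it even when it is most of the pie. Leave out half a pie, and every other slice doubles.

So put miR-124 on your plate, using the RNA you kept. Add at least two anchors, say miR-302a and miR-96, provided they are well above background wherever you use them. Normalize the counts to the positive controls, and check that detected miRNAs change similarly on both platforms.

Then multiply each anchor's count by two to the power of its Cq minus the miR-124 Cq. If miR-124 crosses threshold five cycles earlier, that is 32 times the anchor's count. Average the estimates within each sample, replace the failed reading, and redraw every slice, marking this one as qPCR-derived.

Show how far the anchors disagree, because we have assumed similar assay efficiencies. And since evidence for this blind spot is slim, test your panel with known positive RNA.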